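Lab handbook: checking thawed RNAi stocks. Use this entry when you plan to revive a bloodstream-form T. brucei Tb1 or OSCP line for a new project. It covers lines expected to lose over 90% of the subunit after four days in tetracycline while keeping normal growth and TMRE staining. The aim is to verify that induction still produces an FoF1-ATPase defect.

1. Titrate carboxyatractyloside, which blocks the ADP/ATP carrier, from 0.98 to 4000 µM against induced and uninduced cells. Expect at least a tenfold IC50 drop, where oligomycin gives an easily missed twofold.
2. Divide the uninduced IC50 by the induced IC50. Compare parental cells with and without tetracycline to gauge scatter.
3. Blot for the carrier, since it falls by about half and this may contribute to the shift.
4. Run blue native immunoblots to see the complexes directly. Accept a sensitized stock when FoF1 monomers and dimers decrease and free F1 increases.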